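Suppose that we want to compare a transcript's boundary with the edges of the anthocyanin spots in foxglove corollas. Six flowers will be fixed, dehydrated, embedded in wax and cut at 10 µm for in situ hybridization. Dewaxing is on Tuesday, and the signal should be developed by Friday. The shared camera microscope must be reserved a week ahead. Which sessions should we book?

Booking Friday alone assumes that processing will have erased one of the two things being compared. Yet a strong signal often outlasts treatment that kills the specimen, because a remnant is enough to detect. Antibodies against one sugar-bearing lipid, for example, give bands on protein blots that might be expected to be blank, probably because similar sugars on proteins withstand the procedure.

Here the remnant would be spot colour, and Tuesday's work could destroy it unseen. In snapdragon, petal pigments can persist into wax, for unknown reasons, and vanish only during dewaxing and later processing. Foxglove may do likewise, so inspect an unstained trial section, keeping photographs of fresh petals as a fallback.

If the spots are distinct, book Monday as well as Friday. On Monday, photograph every section in its wax, with exposure and white balance fixed. On Friday, photograph the same fields and align each pair by its veins, so that pigment and expression are compared within one section.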